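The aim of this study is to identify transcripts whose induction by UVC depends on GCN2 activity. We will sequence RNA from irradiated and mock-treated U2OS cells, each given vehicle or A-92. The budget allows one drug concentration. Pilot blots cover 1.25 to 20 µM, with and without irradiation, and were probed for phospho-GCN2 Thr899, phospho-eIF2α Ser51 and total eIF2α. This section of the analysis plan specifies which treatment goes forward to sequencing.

We will sequence at the lowest concentration that returns irradiated cells' phospho/total eIF2α ratio to about the unstressed vehicle level without raising it in unirradiated cells. Persistent Thr899 signal will not disqualify that dose, because A-92 can block substrate phosphorylation while largely sparing autophosphorylation. Escalating until that band fades could induce stress transcripts through the drug itself, making GCN2-dependent genes appear independent. Because laboratories report mixed findings, we will verify before preparing libraries that GCN2 knockdown suppresses the Ser51 response similarly.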